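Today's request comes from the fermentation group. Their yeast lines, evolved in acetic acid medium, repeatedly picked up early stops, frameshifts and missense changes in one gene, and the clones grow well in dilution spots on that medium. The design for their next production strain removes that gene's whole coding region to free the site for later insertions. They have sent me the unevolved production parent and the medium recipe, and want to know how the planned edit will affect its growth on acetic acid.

I'll make the deletion. If I were asked why the evolved lines adapted, I would rebuild their exact alleles, since even early stops can behave differently from complete loss. But the planned edit removes the whole coding region, so complete loss is itself the question.

I'll build it as designed in their parent, verify it by PCR and match any marker in the control. Then I'll spot tenfold dilutions of independent transformants beside that control, with and without acetic acid. Whether growth improves, worsens or stays the same, that answers their request.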